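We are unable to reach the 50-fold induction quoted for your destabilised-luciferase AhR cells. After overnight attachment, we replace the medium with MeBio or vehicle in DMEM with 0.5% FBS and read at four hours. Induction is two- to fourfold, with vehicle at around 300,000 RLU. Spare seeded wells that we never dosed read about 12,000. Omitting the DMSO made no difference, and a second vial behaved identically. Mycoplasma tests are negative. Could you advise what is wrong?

The medium change is most likely activating AhR. Your MeBio wells reach 600,000 to 1,200,000 RLU, or 50 to 100 times the undosed wells, so the cells are responding well. Fresh DMEM can activate AhR even after dark storage, possibly through tryptophan products such as FICZ, and extra FBS suppresses this unreliably.

Leave the overnight medium on and add MeBio or vehicle as a tenth of the final volume, diluted in conditioned medium from spare wells, with final DMSO at 0.1% or less. If you need 0.5% FBS, switch the evening before and recheck the background.

To confirm, compare untouched wells, wells with their own medium removed and returned, and wells given fresh medium. A rise only with fresh medium implicates the medium, while a rise in both implicates handling.

If replacement is essential, use conditioned medium, or dose for the four hours in warm PBS or pure adult human serum, which have little AhR activity. Check attachment in PBS, and keep to one fluid, since the choice can change how agonists rank.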